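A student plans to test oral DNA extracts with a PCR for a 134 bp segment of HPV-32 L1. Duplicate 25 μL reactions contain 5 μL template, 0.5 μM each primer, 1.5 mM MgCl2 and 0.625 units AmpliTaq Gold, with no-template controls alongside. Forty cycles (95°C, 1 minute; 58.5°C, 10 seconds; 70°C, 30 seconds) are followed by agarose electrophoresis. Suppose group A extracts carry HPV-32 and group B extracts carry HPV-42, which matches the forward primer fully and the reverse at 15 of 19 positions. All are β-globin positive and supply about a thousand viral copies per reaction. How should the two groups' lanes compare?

Group A should show a clear 134 bp band in both duplicates, while group B should show no band at that position, like the no-template controls.

In group A, both primers match. A thousand copies need roughly 26 to 30 efficient cycles to produce a visible amount of such a short product, so forty cycles are ample. The positive β-globin results show that both groups contain amplifiable DNA, making failed extraction or gross inhibition a poor explanation for an empty lane.

The natural question is whether HPV-42 is similar enough to amplify too. Exponential amplification needs both primers to work. The forward primer will bind and extend, but alone it adds only about a thousand single strands per cycle, far below what a gel can show. The reverse primer has four mismatches in just 19 bases, which would typically lower its melting temperature by roughly 15°C or more. It should therefore bind very poorly at 58.5°C, particularly with only 1.5 mM magnesium and ten seconds of annealing. Any mismatch near its 3′ end would hinder extension further. AmpliTaq Gold is also inactive until heated, preventing extension of loosely paired primers during setup.

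A rare mispriming event would create a template that matches perfectly thereafter, but a single molecule needs roughly 35 doublings to become visible. It would have to arise in the first few cycles, and an input of only a thousand copies offers few opportunities. The main exception would be all four mismatches lying together at the primer's 5′ end, leaving 15 consecutive paired bases. That would be an unusual arrangement, especially in a primer chosen to distinguish types, and nothing here suggests it.

At this viral load and stringency, the gel should distinguish the groups cleanly, with the 134 bp product confined to the HPV-32 extracts.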